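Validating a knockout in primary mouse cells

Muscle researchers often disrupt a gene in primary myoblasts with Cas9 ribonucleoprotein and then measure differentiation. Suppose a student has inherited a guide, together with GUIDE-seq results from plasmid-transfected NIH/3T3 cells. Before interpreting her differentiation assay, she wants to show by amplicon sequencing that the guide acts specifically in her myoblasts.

Her panel needs two sources: the inherited hits and a mouse genome search allowing up to three mismatches in the 19 bases closest to the PAM. She should deep-sequence every candidate in myoblasts edited under her experimental conditions, judging each against mock-treated cells.

The inherited list alone is insufficient because tagging misses some breaks, and susceptibility varies between systems. Its sites can all remain intact while purely predicted ones acquire indels. How commonly this happens is unknown, so she must measure both groups and confine her conclusion to those loci and her assay's sensitivity.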